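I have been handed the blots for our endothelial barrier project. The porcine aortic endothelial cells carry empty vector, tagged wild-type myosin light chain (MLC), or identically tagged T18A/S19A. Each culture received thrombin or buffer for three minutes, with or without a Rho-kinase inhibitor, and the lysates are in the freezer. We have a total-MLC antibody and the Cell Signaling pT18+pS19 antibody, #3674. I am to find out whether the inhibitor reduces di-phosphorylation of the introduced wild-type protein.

First I need to decide whether a #3674 band can be read as di-phosphorylation in these lanes. That reading fails for the S19A single mutant, which can still be phosphorylated at T18 and is then detected on blots despite carrying one phosphate.

My only mutant, however, is T18A/S19A, which has neither site. The wild-type and endogenous proteins have both sites, and their mono-phosphorylated form in these cells mostly carries pS19, which this antibody does not detect alone. I can therefore use ordinary blots and read them in the usual way.

1. I will load equal amounts of protein on duplicate SDS-PAGE gels, keeping all conditions from one experiment together.
2. After transfer, I will probe one membrane with #3674 and the other for total MLC, and collect unsaturated exposures.
3. I will locate the tagged protein by comparison with the vector lanes. The double mutant should appear on the total blot and give no phospho-signal at that position.
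4. For each wild-type lane, I will subtract background and divide the tagged phospho-band by the tagged total band. Endogenous MLC would be a poor denominator because overexpression can suppress it.
5. I will check that thrombin raises this ratio over buffer in the absence of inhibitor, since otherwise there is no response to inhibit.
6. I will compare the thrombin-induced rise with and without inhibitor, pairing samples within each independent experiment, and report the difference with its uncertainty. I will also show the buffer values, in case the inhibitor lowers the baseline.

A lower ratio with inhibitor will mean less di-phosphorylation of the introduced protein. The question asks only for a relative change, so I have no need to separate the forms by phosphate number. I can start the gels today.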